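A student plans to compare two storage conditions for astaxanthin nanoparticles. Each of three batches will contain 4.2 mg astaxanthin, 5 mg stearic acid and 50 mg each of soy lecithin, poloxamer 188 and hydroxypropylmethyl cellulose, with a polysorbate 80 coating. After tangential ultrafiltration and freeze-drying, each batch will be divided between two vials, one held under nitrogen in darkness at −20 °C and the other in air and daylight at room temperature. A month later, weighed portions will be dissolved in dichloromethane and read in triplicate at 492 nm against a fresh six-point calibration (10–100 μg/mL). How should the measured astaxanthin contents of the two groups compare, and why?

We can start with the chemistry. Astaxanthin's conjugated chain is attacked by oxygen, faster with light and warmth. A porous freeze-dried powder offers limited protection, and oxidizing lecithin and polyether surfactants can supply peroxides.

Now suppose we found no difference despite a good calibration. What could the standards have missed? Degradation products might still absorb at 492 nm. Cis isomers and some early oxidation products do, but chain cleavage shifts absorption to much shorter wavelengths. We would understate the loss of intact astaxanthin, but hiding it would require nearly all the products to keep their colour, which is unlikely after a month in air and daylight.

The standards also lack the cellulose polymer, which dissolves poorly in dichloromethane and could scatter light or trap pigment. Both vials share that matrix, and the pigment, at roughly 2 to 3% of the powder, absorbs intensely. With thorough extraction and clarification, this should not reverse the comparison.

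That intensity does affect the measurement. Even 10 μg/mL gives roughly 2 absorbance units in a 1 cm cell, so we need a much shorter path or standards and samples diluted to about 0.5 to 4 μg/mL. The calibration would make this obvious.

We should find more astaxanthin per milligram in the frozen, dark, nitrogen-stored vial of each batch, because oxidation and photodegradation bleach its partner. The size of the gap needs measuring, and it will reflect air, light and temperature together. A reading before storage would also give us the percentage retained.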